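Neat bands of spectrin in a drug-treated axon can be mistaken for proof that its whole skeleton is preserved. With the stabiliser jasplakinolide, some stretches lose spectrin altogether, for reasons unknown. Anyone who selects stretches by that stain overstates protection, so axons should be selected using a second protein, tubulin.

Immunologists meet something similar when counting T cells with probes that bind their receptors. After vaccination against a self antigen, the probes can miss impaired cells in tumours, probably because the receptors are too few or too weak. In both cases, being detected depends on the condition under study.

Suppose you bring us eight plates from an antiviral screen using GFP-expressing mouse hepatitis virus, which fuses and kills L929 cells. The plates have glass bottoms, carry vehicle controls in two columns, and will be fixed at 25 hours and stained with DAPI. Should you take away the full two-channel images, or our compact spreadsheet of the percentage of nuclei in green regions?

Take the images. The spreadsheet depends on GFP as the axon measurement depends on spectrin, and its missing cells, like the T cells, are the impaired ones. The likeness is one of counting, since here the signal is lost as infected cells die after a peak at around 20–24 hours. Your vehicle columns will probably be undercounted most, so useful compounds could fall below your hit threshold.

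Some syncytia remain attached after going dark, and DAPI gives you an independent way to find them, as tubulin does for axons. In CellProfiler, segment nuclei without discarding large clumps, join close neighbours with SplitOrMergeObjects, and filter the clusters by area or nuclear count. Check that your settings recover hand-marked dark syncytia and find almost none in equally dense uninfected wells. For every well, report syncytium count and area together with GFP area and cell number.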